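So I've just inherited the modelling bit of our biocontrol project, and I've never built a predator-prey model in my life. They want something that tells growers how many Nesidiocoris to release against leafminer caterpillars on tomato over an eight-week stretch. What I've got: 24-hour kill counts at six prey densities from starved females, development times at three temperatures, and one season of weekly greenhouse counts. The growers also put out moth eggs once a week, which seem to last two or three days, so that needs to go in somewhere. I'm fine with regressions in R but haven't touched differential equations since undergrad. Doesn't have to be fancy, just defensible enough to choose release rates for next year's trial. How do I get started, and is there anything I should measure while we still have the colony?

I'd build a stage-structured model that steps forward one day at a time. That's just a loop in R, with no differential equations. Track pest eggs, small and large larvae, pupae and adults, plus predator eggs, nymphs and adults. Each day, some develop, die, reproduce or get eaten.

Start by fitting your kill counts with the frair package, using Rogers' type II equation if prey weren't replaced. Treat that as a ceiling, because starved females in small arenas overstate crop predation, and express prey density per leaf area when scaling up. Then regress development rate (1/days) on temperature to get degree-days, provided all three points look roughly linear. Borrow missing survival and fecundity values from the literature, which is plentiful if your pest is Tuta absoluta.

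Represent the moth eggs as a switch that's on for two or three days a week, reducing pest kills while improving predator survival and reproduction. Let those effects fade gradually once the eggs are gone. Well-fed bugs can pass up most poorer prey for a couple of days, so assuming an instant rebound could set release rates too low. This is uncertain for Nesidiocoris, and probably weaker with your longer gaps, so try kills between feeds from about a third of the pest-only rate up to the full rate.

Tune only one or two parameters against your greenhouse counts, starting with a multiplier on attack rate, as one season can't support more. Then simulate releases of, say, 0, 0.5, 1 and 2 bugs per square metre across plausible parameter values, release dates and starting infestations. Trial the lowest rate that works in most runs, with one either side and a control. Eight weeks allows only one or two predator generations, so timing may matter more than rate.

While you have the colony, the priority is kills by fed predators on whole plants, with and without weekly moth eggs, aiming for ten or more replicates each. Count daily through two or three feeding cycles to see how quickly kills recover. Include pest eggs and larvae inside mines, because Nesidiocoris takes mostly eggs and the youngest larvae. Next, measure predation by nymphs and males, then survival and offspring production under weekly feeding.

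Have the model report peak predator numbers as well, and score necrotic rings and flower drop in the trial. Nesidiocoris damages tomato when prey run short, so growers need an upper limit too.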